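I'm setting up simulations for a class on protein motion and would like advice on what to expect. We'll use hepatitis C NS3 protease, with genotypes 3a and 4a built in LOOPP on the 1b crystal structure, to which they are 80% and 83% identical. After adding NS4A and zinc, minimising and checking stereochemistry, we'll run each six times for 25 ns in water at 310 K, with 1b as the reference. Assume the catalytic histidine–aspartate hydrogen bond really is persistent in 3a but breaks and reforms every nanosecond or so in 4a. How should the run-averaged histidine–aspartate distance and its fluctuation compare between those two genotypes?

Let's sketch the two distance traces. An intact hydrogen bond holds the histidine nitrogen roughly 2.8 Å from an aspartate oxygen, with small vibrations. A bond that keeps breaking spends some time there and some at perhaps 4–5 Å. Mixing those states raises both the mean and the spread, so we need to ask whether our setup could hide that.

Could LOOPP give us a misleading starting geometry? At 80% and 83% identity, the alignment should be nearly unambiguous, and both models inherit the backbone and conserved catalytic triad from the same crystal structure. Another program would mainly alter side-chain packing and some loops. To change our answer, such a quirk would have to hold the 4a bond shut, or the 3a bond open, through most of six runs. Small local errors should relax during minimisation and early dynamics, so that is unlikely.

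Are the runs long enough? With switching every nanosecond or so, each 25 ns run contains roughly ten or more breaking and reforming cycles, and we have 150 ns per genotype. That samples this motion well, even after we discard the first few nanoseconds. Slower rearrangements may be missed, but our comparison doesn't depend on them.

We should therefore see a longer average distance and clearly larger fluctuations in 4a. As rough figures, 3a should sit near 2.8–3.0 Å with a standard deviation of 0.1–0.3 Å. If 4a spends half its time open near 4.5 Å, it will average about 3.7 Å with a standard deviation near 0.9 Å. We should measure from histidine Nδ1 to the nearer carboxylate oxygen, and calculate fluctuations within each run before averaging, because averaging the traces first would smooth away the switching. Histograms should show the class one narrow peak for 3a and a second peak or long tail for 4a.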